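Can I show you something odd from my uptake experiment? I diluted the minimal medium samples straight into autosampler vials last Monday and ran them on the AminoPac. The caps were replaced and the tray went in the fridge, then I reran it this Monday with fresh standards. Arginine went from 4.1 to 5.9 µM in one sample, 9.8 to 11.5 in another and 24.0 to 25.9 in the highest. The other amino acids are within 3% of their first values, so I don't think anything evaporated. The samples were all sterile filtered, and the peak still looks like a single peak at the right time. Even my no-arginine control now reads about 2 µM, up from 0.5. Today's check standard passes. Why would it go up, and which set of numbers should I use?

Use the first run. If your vials are glass, they're the likeliest cause. Unwashed glass appears to release something that elutes with arginine near the void and builds up even in the fridge. Every sample gained 1.5 to 1.9 µM, including the control, which points to added background. Fresh standards haven't had time to accumulate it, so they still pass.

Subtract the control's 0.5 µM if it was handled identically, giving 3.6, 9.3 and 23.5. The rerun corrects to 3.9, 9.5 and 23.9, which is reassuringly close.

To confirm, store water and medium for a week in your vials, with old and replacement caps, and in rinsed polypropylene vials. If water gains the peak, change the offending part. If only medium does, suspect microbial contamination and refilter. Meanwhile, freeze samples in polypropylene and run samples, standards and blanks in polypropylene vials, filled just before running.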